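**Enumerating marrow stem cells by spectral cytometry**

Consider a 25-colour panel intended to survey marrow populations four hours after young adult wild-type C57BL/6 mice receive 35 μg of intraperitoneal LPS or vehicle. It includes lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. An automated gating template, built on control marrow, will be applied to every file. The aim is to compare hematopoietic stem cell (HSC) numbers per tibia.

End the template's HSC branch at Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺. This challenge leaves the size of that population stable but markedly lowers its CD201. A further CD201⁺ step looks convincing on control marrow, yet creates an apparent shortage in treated samples. Exchanging Sca-1 for CD201, tempting because inflammation can induce Sca-1 on progenitors, may have a similar effect. Better unmixing cannot help, since the change is in the cells.

After unmixing and selecting live singlets, calculate for each animal:

HSCs per tibia = (HSC gate events / live singlet events) × live cells per tibia.

Then export three additional statistics from that gate: the percentage positive for CD201, the corresponding number per tibia, and median CD201 intensity.

Reduced expression on resident HSCs is the favoured explanation, but replacement of departing HSCs by progenitors remains possible. The conventional gate has not been shown to be more accurate, and functional numbers require transplantation. Its advantage is that population size and marker change can be read independently. Plot the conventional count first, with the CD201 statistics in adjacent panels.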